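An alteration aimed at one function often damages another that uses the same parts. In my reading, mutations meant to stop the protein ATG2A moving lipids between membranes can also weaken its ability to hold those membranes together. Their failure in cells therefore overstates the case for lipid transfer.

Similarly, swapping a cysteine in bacterially made AMPK, an energy sensor, also removes a phosphate that stabilises its drug pocket, possibly by preventing an oxidation. A functional enzyme can then look unresponsive, with the cysteine held directly responsible.

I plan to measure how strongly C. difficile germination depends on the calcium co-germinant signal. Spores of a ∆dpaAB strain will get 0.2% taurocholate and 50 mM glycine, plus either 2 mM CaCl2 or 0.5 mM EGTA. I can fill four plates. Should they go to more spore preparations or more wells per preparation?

Replication cannot untangle two losses caused by one treatment. EGTA stands in for the mutations, and signalling for their intended target. The counterpart of tethering or the phosphate is an apparent low-micromolar calcium requirement, probably as a cofactor. Every plate would overstate dependence on the signal.

I will give three plates to independent preparations, replacing the EGTA arm with untreated buffer and no added calcium. The fourth will test depletion with 0–50 µM EGTA, each dose run with and without equimolar CaCl2, alongside calcium alone. At the lowest largely blocking dose, rescue without stimulation by calcium alone would support a separate trace requirement.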